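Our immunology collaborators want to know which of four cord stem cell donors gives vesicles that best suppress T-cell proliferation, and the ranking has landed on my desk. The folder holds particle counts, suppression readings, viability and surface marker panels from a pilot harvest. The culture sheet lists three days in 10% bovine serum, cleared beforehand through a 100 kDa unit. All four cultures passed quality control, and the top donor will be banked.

Suppression readings like these come from vesicles made by cells living on whatever the serum preparation left them. Here, the membrane will have withheld most of the protein and much of the growth factor activity. Cord cells can lose both growth rate and immunomodulatory strength within two days on such serum, even at 10%, with normal viability and markers. My ranking could therefore partly reflect tolerance of poor medium. Outcomes at 10% vary between laboratories, so I need to check before naming a donor.

I will combine 80 mL of serum with 20 mL of sterile 50% w/v polyethylene glycol (PEG) 6000, chill it overnight at 4°C, centrifuge at 1,500 × g for 30 minutes, and sterile-filter the supernatant. This should keep about half the protein with comparable depletion, though its track record is short.

Each donor then gets three-day cell counts in 5% of this preparation, in the pilot medium, and in matching untreated serum at 4% and 10%. If the PEG medium sustains growth, I will harvest again in it and rank those vesicles, running identically processed cell-free medium and PEG alone in the T-cell assay.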